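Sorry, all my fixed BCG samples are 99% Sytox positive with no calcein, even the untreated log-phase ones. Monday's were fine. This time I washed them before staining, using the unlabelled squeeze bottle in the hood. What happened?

Most likely the bottle held 70% ethanol or a disinfectant, and the wash killed your BCG before staining. That would let Sytox into every cell and abolish the calcein signal, including in the untreated controls. These samples can't be rescued by restaining, so exclude the run, along with any CFU plates made after that wash. Your original cultures should be fine if the liquid never touched them.

For the next attempt, I'd do the following:

1. Set the bottle aside, mark it as unknown and ask who filled it. Don't sniff it or mix it with other waste, since it could contain bleach.
2. Make fresh, sterile PBS with 0.05% Tween 80, or whichever buffer you used on Monday, and pipette it from a labelled tube.
3. Split some untreated log-phase culture three ways. Process one aliquot exactly as on Monday, wash one in fresh buffer before staining, and heat-kill the third at 80°C for 20 minutes as a dead control.
4. Stain all three, wash out the free dye, then fix and acquire with Monday's settings.

If both live aliquots are mostly calcein positive and Sytox negative, the bottle was almost certainly responsible and you can repeat the experiment. If only the washed aliquot looks dead, check the new buffer and look for disinfectant residue in the tubes.

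If both still look dead, check that fixative isn't going in before the dyes, because fixing first can give the same pattern. If the order is right, start a new culture and use a fresh calcein-AM aliquot, rechecking the Sytox dilution as you go. Degraded calcein-AM alone wouldn't explain today's result, because it wouldn't make the cells Sytox positive.

If this was a time course and the flasks are still going, resample today alongside those controls and record the actual time. You may lose only a few hours rather than the whole time point.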